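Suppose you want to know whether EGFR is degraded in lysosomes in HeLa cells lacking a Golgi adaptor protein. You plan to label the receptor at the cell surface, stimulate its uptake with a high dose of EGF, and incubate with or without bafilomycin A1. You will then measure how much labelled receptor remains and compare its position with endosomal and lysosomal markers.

Location after long bafilomycin treatment can mislead when the subject is a poorly retained Golgi protein, which may stain in the Golgi instead of lysosomes. That caution rests on unquantified GNPTαβ staining in a single LYSET-knockout line.

Here, however, the labelled receptors start at the plasma membrane and reach lysosomes by endocytosis, without crossing the Golgi. Golgi retention plays no part in their journey. Use bafilomycin as planned, alongside a vehicle control, and take preserved receptor in endosomes and lysosomes as support for lysosomal degradation.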